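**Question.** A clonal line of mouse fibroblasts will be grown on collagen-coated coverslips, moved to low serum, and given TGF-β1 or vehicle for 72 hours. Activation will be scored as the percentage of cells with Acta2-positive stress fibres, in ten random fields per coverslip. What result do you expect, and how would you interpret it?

**Model answer.** One marker defines the count, which can mislead when another lineage also expresses it. Thus the astrocyte gene Aldh1l1 is active in tongue Schwann cells too, so deletions driven by it can be attributed to the wrong glia. Acta2 itself misleads in resected zebrafish hearts, where fibroblasts activate without detectably inducing it, and the extra positive cells under metalloproteinase inhibition lack a fibroblast reporter.

Mistaken identity requires a second population, however, and every cell on these coverslips descends from one fibroblast. Acta2 induction is also a standard response of mammalian fibroblasts to TGF-β1. I expect a higher percentage in treated cultures, and would report it directly as fibroblast activation.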